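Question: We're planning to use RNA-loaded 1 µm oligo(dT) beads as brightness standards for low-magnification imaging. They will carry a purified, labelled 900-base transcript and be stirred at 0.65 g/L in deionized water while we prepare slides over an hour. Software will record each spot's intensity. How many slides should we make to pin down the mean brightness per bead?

Best answer: Before choosing a sample size, establish what one observation contains. Unresolved neighbours get scored as a single strong individual, and replication cannot average away that bias. People imaging silica nanoparticles in cells meet this even at super-resolution, where one small spot can conceal several particles.

If your spots are bead clusters, your standard will be too bright, and more slides will just tighten the interval around the wrong mean.

And clusters are what you should expect. These loaded beads approach 3 µm within minutes in stirred water at your concentration. Surprisingly, high-salt Tris buffer with 0.5 M LiCl and 1% SDS holds them near 1.1 µm, probably because of the detergent.

Switch to that buffer and probe-sonicate for a minute at around 50 kW/m³. Confirm single beads at high magnification at both ends of the hour. Check that the label's signal survives, since sonication's effect on bound RNA is unknown. Then calculate your replicate number from the variation among a few verified pilot slides.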